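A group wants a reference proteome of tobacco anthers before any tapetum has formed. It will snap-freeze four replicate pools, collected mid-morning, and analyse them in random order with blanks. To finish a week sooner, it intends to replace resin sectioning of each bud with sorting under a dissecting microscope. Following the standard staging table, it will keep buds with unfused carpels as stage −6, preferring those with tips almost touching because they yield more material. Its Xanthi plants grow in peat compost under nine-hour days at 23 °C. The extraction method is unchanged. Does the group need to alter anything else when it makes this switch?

The claim this proteome has to support is that no tapetum is present, and that is a statement about cell layers inside the anther. Resin sections show those layers directly. Carpel fusion is a feature of a different organ, so sorting by it works only if carpels and anthers keep the same relative pace in these plants as in those behind the table.

Much of the design is untouched by that question. Mid-morning collection limits daily variation, randomisation and blanks address drift and carryover, and the extraction is the same. Sorting adds some handling before freezing, but anthers have to be dissected out anyway, so I see little new risk there.

What bothers me is how little margin the selection leaves. Stage −6 comes shortly before the wall layers, including the tapetum, take shape. Buds with carpel tips almost touching are the oldest in that class, and their larger anthers will contribute disproportionately to the protein. These are also Xanthi plants on nine-hour days, and I cannot assume that a general table holds to a fraction of a stage across cultivars and growing conditions. I don't know that their anthers run ahead, but a small offset would put early tapetum in the very buds being preferred.

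Would the results expose that? All four pools would share the bias and could agree beautifully. Failing to detect tapetal proteins would be weak reassurance, since the earliest markers may be scarce. The anatomy has to settle it, although that needs doing only once.

I would make the switch after resin sectioning about fifteen buds from these plants, scored beforehand for carpel gap and spanning wide open to almost touching, with extra buds at the late end. If even the latest lack a tapetal layer, the group can sort as proposed. If any show one, it should set the cutoff at a wider gap, safely before that layer first appears, and collect more of the smaller buds to make up the mass.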